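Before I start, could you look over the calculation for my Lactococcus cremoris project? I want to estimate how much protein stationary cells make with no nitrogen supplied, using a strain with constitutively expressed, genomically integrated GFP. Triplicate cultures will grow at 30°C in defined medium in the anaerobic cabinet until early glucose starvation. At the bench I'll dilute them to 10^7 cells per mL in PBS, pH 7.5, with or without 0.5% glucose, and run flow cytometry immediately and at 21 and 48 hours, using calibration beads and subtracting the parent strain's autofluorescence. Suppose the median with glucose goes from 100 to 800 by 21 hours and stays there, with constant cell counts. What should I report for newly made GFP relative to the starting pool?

The tempting calculation is 800 minus 100, divided by 100, giving seven times the starting pool. For that to work, we need fluorescence per GFP molecule to be the same at both times.

Let's draw the steps: GFP is translated, folds, and then needs oxygen to form its chromophore. Our cells grow in an anaerobic cabinet, so much of their GFP will be present but dark. Diluting at the bench supplies oxygen, and the immediate reading comes before most of that pool can mature. If only an eighth were fluorescent initially, maturation alone would give the entire rise and then a plateau. That is quite plausible, whereas making seven extra pools from internal amino acid reserves and turnover is much less so. Beads, parent subtraction and constant counts cannot distinguish these explanations.

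Can we subtract the no-glucose sample? It helps, because maturation needs no glucose, and a similar rise there would point strongly to old protein. But GFP brightness also depends on cytoplasmic pH. Starved cells from acidified medium may start dim, and glucose lets them pump protons out, so even a glucose-dependent difference needn't be synthesis.

We therefore need a glucose sample with translation blocked from the moment of dilution, using chloramphenicol or another inhibitor to which the strain is sensitive. We should also establish a matured baseline by aerating inhibited cells until fluorescence levels off, and read all samples with internal pH equalised. New GFP relative to the starting pool is then the uninhibited signal minus the inhibited signal, divided by that matured baseline. A GFP immunoblot on equal cell numbers would check this independently.

From the proposed data, we can report an eightfold fluorescence increase, but no figure for newly made GFP. Most of the rise is probably existing GFP maturing in air, with true synthesis far below sevenfold and possibly near zero.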